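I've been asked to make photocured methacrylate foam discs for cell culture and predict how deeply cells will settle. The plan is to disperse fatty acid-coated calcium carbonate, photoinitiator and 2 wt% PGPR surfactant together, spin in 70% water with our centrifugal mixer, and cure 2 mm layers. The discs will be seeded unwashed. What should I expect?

I notice that the two stabilizers meet before either meets water. Molecules that adsorb on a particle can change which liquid it prefers, probably spoiling its grip on droplets. If PGPR does that to my carbonate, I may get separated liquid and no discs. If I simply postpone it to the end, so small a dose may leave closed pores, and I'd mistake cells stranded on top for poor migrators.

These problems can arise with hydroxyapatite, but reports conflict, and my mineral and cure are different. I can't promise a depth yet.

I'll dilute the PGPR in an equal mass of reserved monomer and add it after two water portions, immediately before the third. I'll shake each portion in, since spinning may not emulsify a particle system. Alongside, I'll run early and final additions at 2%, and seed only formulations with windows visible by electron microscopy.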